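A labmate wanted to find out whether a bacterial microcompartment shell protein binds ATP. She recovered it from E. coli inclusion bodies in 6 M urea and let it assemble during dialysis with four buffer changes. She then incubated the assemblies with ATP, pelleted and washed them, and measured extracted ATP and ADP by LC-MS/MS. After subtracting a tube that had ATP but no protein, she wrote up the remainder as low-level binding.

Her blank accounts for free ATP left after washing and for spontaneous hydrolysis. However, the conclusion also requires that the assemblies started empty, and she has not tested that. Protein can keep ATP and ADP from its expression host even after urea and repeated dialysis. There is little evidence on how often this happens, and only traces are expected, but low-level binding is exactly the claim that traces could undermine.

She should repeat the experiment with one batch split into portions with and without ATP, plus ATP-only and buffer-only tubes. All four need identical pelleting and washing. She should measure recovered protein, then extract in 80% methanol with labeled internal standards. Solvent injections ahead of the ATP-free samples will exclude instrument carryover.

Working in moles for each nucleotide, she should report three values:

- Total occupancy is (protein with ATP − ATP only)/recovered monomer.
- Starting occupancy is (protein without ATP − buffer only)/recovered monomer.
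- Net gain is the first minus the second.

Only a gain beyond replicate uncertainty supports additional binding.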